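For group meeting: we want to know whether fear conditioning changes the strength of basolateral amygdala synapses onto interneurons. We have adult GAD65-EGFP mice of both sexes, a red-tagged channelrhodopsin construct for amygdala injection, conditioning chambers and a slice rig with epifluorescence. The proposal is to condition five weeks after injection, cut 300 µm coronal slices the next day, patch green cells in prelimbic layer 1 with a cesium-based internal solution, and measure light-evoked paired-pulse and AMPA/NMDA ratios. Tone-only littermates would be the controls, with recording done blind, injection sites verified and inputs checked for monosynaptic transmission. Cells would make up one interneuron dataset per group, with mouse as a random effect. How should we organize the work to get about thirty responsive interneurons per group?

Our yield depends on whether amygdala axons reach the cells we patch. They are densest around layer 2 and deeper, but layer 1 dendrites should encounter some, so we can expect nonresponders without needing to change layers. Severing the axons is no obstacle, since terminals should release well after five weeks of expression. Channelrhodopsin can distort paired-pulse ratios, but matched illumination should leave the groups comparable, and our monosynaptic check covers recruitment of local pyramidal cells.

The harder question is what a green cell represents. Layer 1 contains neurogliaform cells and other interneurons, including single-bouquet-like cells, and the reporter probably labels both. They may differ in baseline NMDA contribution, release probability and response to learning. If we pool them, a change in one type could be diluted or cancelled, while an uneven mix between groups could pass for plasticity. Neither blinding nor a random effect for mouse fixes that. We cannot be sure the types differ at this synapse, but the present design would never tell us.

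Could we sort them afterwards? Late spiking is the usual clue, but cesium blocks the potassium channels that shape it, and switching to potassium would compromise our clamp at +40 mV. Morphology survives cesium, however, and a dense horizontal axon should be distinguishable from a descending one in many 300 µm slices.

We will therefore keep the protocol, add about 0.3% biocytin to the internal, and classify the filled cells blind, including cell type and its interaction with conditioning in the model. Guessing at three responsive cells per mouse, we should plan on ten mice per group, balanced by sex and injected as staggered littermate pairs. Some fills will fail, so thirty responders may leave only about ten of each type, enough to reveal only large subtype effects.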